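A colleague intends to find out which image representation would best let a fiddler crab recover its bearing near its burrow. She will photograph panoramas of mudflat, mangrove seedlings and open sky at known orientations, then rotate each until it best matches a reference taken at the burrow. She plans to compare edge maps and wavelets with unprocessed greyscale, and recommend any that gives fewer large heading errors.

The plan needs a second pixel baseline before it can support a recommendation. In level, unobstructed views of simulated tussocks, unprocessed greyscale is about the poorest encoding, yet at 1°/px merely zeroing its sky makes it equal Canny edges and outperform wavelets. She could therefore end up praising feature extraction for something that adjusted pixels also achieve.

Zero may not be the best value for a real mudflat sky, so she should choose with a short check. First she should overlay the sky mask on the photographs and see what it selects, since a brightness threshold could also catch shining mud. Next she should take a few dozen views of known heading, far enough from the burrow that some matches fail. She should run these untouched, with sky at zero, and with sky at the mean terrain intensity, always giving the burrow reference the same treatment.

The version with the fewest failures becomes her baseline. She should report both raw and sky-adjusted results, and recommend an encoding only where it beats that baseline at equal resolution and under identical conditions.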